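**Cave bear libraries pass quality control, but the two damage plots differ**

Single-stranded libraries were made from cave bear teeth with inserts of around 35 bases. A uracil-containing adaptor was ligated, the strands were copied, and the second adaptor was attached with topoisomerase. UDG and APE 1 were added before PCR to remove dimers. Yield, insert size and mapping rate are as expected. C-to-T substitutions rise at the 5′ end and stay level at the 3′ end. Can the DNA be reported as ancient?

**Likely cause**

Suspect the digestion before doubting the teeth. UDG removes uracil from ancient DNA as well as from adaptors. Copying first does not guarantee protection, because topoisomerase joins the second adaptor to the original strand, and the copy is completed only after digestion. The 3′ signal can be erased with no change in routine quality measures. The survival of the 5′ signal is unexplained.

**Remedy**

Remake a library from the same extract. Steps 1 and 4 matter most.

1. Obtain a short, 5′-phosphorylated first adaptor with a dSpacer, a stable abasic analogue, in place of the uracil near its 5′ end. Specify HPLC purification, as topoisomerase probably turns unphosphorylated impurities into dimers.
2. Ligate it to the sample and copy with Taq or another uracil-tolerant polymerase.
3. Attach the second adaptor and purify.
4. Add no UDG or APE 1. The dSpacer reportedly works without APE 1, though the reason is unknown, so carry a blank through to check.
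5. Hold the PCR mix at 72°C for five minutes before the first denaturation to fill the nick, then amplify with a uracil-tolerant polymerase.
6. Prepare serial dilutions of the input to see where dimers emerge. At very low input, dSpacer is less effective than digestion.
7. Sequence lightly and plot each end separately. C-to-T should now rise at both. Do not look for a 3′ G-to-A rise, which is a feature of double-stranded preparations.

**Scope**

This advice rests on few extracts and one protocol. Workflows that give the copy both adaptors before digestion may keep the signal, which you can test on treated and untreated aliquots. Digestion remains preferable for scarce DNA with negligible uracil, such as cell-free DNA. Long inserts need only size selection.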